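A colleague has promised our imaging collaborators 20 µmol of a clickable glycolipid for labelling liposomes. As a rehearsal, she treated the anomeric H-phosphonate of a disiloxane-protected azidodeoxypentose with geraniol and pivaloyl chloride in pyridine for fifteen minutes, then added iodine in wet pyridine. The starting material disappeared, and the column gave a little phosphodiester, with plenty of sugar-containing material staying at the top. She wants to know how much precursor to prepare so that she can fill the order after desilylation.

The phosphorus sits on the anomeric position of a reactive, silylated deoxy sugar, and it was activated in a nucleophilic solvent. Pyridine can displace it to form an N-glycosyl pyridinium salt. That could be her polar material, which she can check by mass spectrometry and proton NMR. Scaling from this run would build the loss into her estimate, so she should first repeat it with 2,6-lutidine in both stages. Its flanking methyl groups hinder attack on the sugar.

For 0.1 mmol, she should proceed as follows.

1. Evaporate toluene from the salt and vacuum-dry it overnight.
2. Add 1 mL of dry lutidine and 0.5 mmol of geraniol, and stir for ten minutes.
3. Introduce 0.25 mmol of pivaloyl chloride dropwise at room temperature. These proportions aim to limit the pivaloyl by-products that allylic alcohols can give.
4. Track the coupling by ³¹P NMR, expecting about 22 hours. Move on as soon as it finishes, because the disiloxane ring opens with time.
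5. Oxidise for one hour at 0 °C with 0.15 mmol of iodine in 1 mL of 50:1 lutidine/water. Her old iodine stock would bring pyridine back in.
6. Destroy excess iodine with thiosulfate in triethylammonium bicarbonate buffer, and extract with chloroform.
7. Purify on silica using 0–10% methanol in chloroform with 1% triethylamine, repeating if necessary, and wash the product with the buffer.

In CDCl₃, the diester should resonate near −2 ppm, with 6–7.5 Hz coupling to the anomeric proton. Peaks near −5 and −9 ppm mark the pivaloyl phosphonate and pivaloyl phosphate, whose remnants can be removed by gel filtration after deprotection. Ring-opened diester is worth keeping, since desilylation follows.

Simple alcohols give about 40%, but a terpenol may return only a quarter. She should therefore allow 80 µmol of precursor divided by her fractional deprotection recovery, or 160 µmol if she recovers half. These expectations rest on one sugar, so her repeat should set the final scale.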